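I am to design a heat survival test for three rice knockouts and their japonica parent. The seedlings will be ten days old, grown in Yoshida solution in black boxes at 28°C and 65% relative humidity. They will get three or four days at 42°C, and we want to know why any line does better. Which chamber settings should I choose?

Changing only the thermostat looks tidy, but it changes two things. Hotter air pulls harder on any wet surface, and an organism can dry out beside abundant water if intake lags. My vapor pressure deficit would climb from 1.3 to 2.9 kPa, so I could mistake a knockout with tighter stomata for one with heat-resistant cells.

Submerged roots won't protect these shoots. Saturated air should leave more survivors despite the lost cooling, probably by preventing lethal dehydration, though I must find the size of that effect in our cultivar. So I'll run all four genotypes at 65% and near 100%, with about 50 seedlings per group, three independent times. I'll top up daily and score after ten days of recovery. If an advantage narrows in humid air, I'll pursue water retention, and whatever remains will suggest additional protection.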